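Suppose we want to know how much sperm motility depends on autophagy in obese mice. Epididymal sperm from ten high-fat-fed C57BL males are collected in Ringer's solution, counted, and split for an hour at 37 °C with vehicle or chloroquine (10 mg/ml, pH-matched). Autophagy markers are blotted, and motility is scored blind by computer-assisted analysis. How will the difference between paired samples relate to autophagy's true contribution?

The difference will almost certainly overstate autophagy's contribution, and could be large even if that contribution were zero.

The reason is the dose. Chloroquine at 10 mg/ml is about 19 mM as the diphosphate salt, or 31 mM as the free base, which is hundreds of times the roughly 10–100 µM normally used to inhibit autophagy. At that concentration, this amphiphilic weak base should disturb membranes, intracellular pH and mitochondrial function. Within an hour, many sperm are likely to be immobile or dead for reasons unrelated to autophagy.

Matching the medium's pH does not prevent those effects, and neither pairing nor blind scoring removes damage that occurs only in the treated half. Accumulation of LC3-II or p62 would not establish why the sperm stopped swimming.

We should instead titrate chloroquine in the micromolar range, confirm that flux is blocked while membrane integrity is preserved, and check whether an inhibitor with a different mechanism gives a similar loss of motility. The experiment as planned would mainly measure chloroquine toxicity.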